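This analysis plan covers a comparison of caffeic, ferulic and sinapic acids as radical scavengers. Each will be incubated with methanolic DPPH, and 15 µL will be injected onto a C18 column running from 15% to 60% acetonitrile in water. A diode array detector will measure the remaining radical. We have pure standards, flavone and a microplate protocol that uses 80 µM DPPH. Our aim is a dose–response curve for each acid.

The most consequential choice is the DPPH concentration. A water-rich gradient converts radical to DPPH-H during separation. Losses of a few tenths of a millimolar are plausible, and even a 1 mM peak can vanish, so we will not carry over 80 µM.

1. We will prepare eluents without acid, which can create extra peaks and spoil the separation of the two forms.

2. We will inject DPPH alone from 0.5 to 3 mM in 0.5 mM steps, using the planned gradient and volume. The radical will be integrated at 517 nm. DPPH-H, which elutes first and lacks that band, will be integrated at 330 nm.

3. We will plot the radical/DPPH-H area ratio against concentration, rule out detector saturation and select a concentration on the plateau. Our provisional choice is 2.5 mM. Thresholds are poorly established across columns, so our own curve takes precedence, and any change of column, gradient or injection volume will require a new one.

4. If 2.5 mM qualifies, we will combine five volumes of 3 mM DPPH with one volume of 3 mM standard, giving 0.5 mM antioxidant. Strong scavengers will consume most of the radical at that dose, so each curve will extend through further dilutions. Controls will receive methanol, and every vial will stand for 50 minutes in darkness.

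5. Flavone will serve as the inactive control. Mixing should alter neither its peak nor the radical's.

6. Inhibition at 517 nm will equal 100 × (control area − sample area)/control area.

7. We will inspect the calibration intercept however high R² is. In principle, a fixed loss L at concentration C inflates inhibition by C/(C − L). Absolute values will therefore come from areas converted to concentrations, within the calibrated range.

8. We will rerun selected mixtures and controls from 30% acetonitrile. Close agreement will suggest that the starting water content has little influence on our results.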